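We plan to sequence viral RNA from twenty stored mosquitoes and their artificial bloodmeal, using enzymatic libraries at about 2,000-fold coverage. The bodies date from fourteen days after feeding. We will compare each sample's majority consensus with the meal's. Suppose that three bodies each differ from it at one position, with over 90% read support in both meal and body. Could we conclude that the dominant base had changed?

Leftover meal in the gut is the obvious objection, but it is long digested by day fourteen.

You are also reading differences from a baseline as events, which can go wrong when a few errors among many ordinary observations each earn a place in the count. Microscopists overestimate synapse turnover like this when they score every displaced spot as a disappearance and a birth. With bloodmeals, a batch can contain extra rare G>U calls, probably from oxidation, which then seem to be lost in mosquitoes.

For that to happen, rare calls have to enter the analysis. Yours uses only the majority base, and errors in a percent or two of reads cannot overturn 90% support. So yes, compare the consensus sequences as planned, and report a changed dominant base in those three mosquitoes.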